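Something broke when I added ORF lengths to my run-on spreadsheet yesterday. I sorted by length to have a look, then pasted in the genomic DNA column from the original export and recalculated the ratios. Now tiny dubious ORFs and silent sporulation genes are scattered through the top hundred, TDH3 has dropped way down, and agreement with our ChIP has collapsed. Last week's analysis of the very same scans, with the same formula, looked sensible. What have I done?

You've almost certainly divided each gene by another gene's genomic DNA value. The sheet was in length order, but the pasted column was still in export order. Weak genes that landed on small denominators shot up, and the agreement with ChIP was scrambled. Your scans are fine.

To confirm it, look up TDH3 and two of the suspicious top genes in the original export and compare their genomic DNA values with those in your sheet. Check their run-on values and lengths too, in case the sort moved only some columns.

Rebuild in a fresh sheet from the untouched exports, since sorting back now would just carry the mismatches along. Bring in each column by systematic ORF name, using XLOOKUP or VLOOKUP with exact matching. If genes are spotted more than once, match the two signals by spot ID instead. Reapply last week's background subtraction and any cutoff for weak genomic DNA spots.

The ratios should then match last week's exactly, with TDH3 back near the top and the ChIP agreement restored. If they don't, check that you took the same export column, such as background-subtracted rather than raw intensity, and that the formulas refer to their own rows.

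For future browsing, add a column of original row numbers and sort only a values-only copy.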